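A method that cannot tell "next to" from "part of" will exaggerate what belongs to its target. In cell membranes, pits called caveolae often adjoin pits coated with clathrin. A protein on a clathrin rim can therefore appear caveolar, even at super-resolution. The test is whether the association holds away from clathrin.

In virology, digestion-resistant host RNA found with purified virus shells is readily called cargo. However, cellular RNA reaches the same fraction without shells, possibly protected by cellular complexes. The mechanisms differ, but both readings accept proximity as proof of belonging.

Exercise

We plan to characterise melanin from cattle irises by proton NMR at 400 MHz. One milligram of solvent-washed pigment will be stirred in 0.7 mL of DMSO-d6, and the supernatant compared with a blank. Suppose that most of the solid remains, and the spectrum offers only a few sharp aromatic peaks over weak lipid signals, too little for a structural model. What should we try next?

Solution

First ask whose peaks these are, since sharing a tube establishes no more than sharing a pixel or a fraction. The pigment corresponds to the caveola or shell, and adsorbed tissue compounds to the neighbouring protein or stray RNA. More scans alone would strengthen both, and could lend confidence to a falsely aromatic model. We cannot label these neighbours, but we can try removing them.

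First extracts of washed neuromelanin contain such impostors, including a 7.2 ppm peak that vanishes after two or three extractions. Iris pigment may behave similarly, so test it before assigning peaks. Re-extract the same pellet three times in fresh solvent, stirring very slowly for 48 hours without sonication. Record all extracts alike, starting with 8,000 water-suppressed scans. Add a diffusion spectrum, initially with a 200 ms diffusion time, 2 ms gradients and 32 gradient strengths. Small, loose compounds should fade and diffuse quickly, so build the model only from signals that do neither.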